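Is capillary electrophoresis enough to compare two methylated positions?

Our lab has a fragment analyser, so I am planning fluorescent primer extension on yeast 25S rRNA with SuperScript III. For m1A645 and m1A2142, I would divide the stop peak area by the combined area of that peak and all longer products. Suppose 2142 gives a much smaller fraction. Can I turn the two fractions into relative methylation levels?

Best answer: Not from the traces alone. In sequencing data made with that enzyme, 2142 gives far fewer stops and mismatches combined than 645, although the sites are equally methylated. That finding comes from sequencing, but your assay also depends on reverse transcription, and it additionally misses mismatches because they do not produce a stop peak.

Keep your formula, and start by reading each fraction as a plausible "at least this much" estimate. A small peak could belong to a heavily methylated site.

To get relative levels, isolate 25S rRNA from the two mutants that each lack one site's methyltransferase. Run primer extension on a portion of each, and digest another portion for liquid chromatography–mass spectrometry with an isotope-labelled standard. Having only one m1A site per sample tells you where the released nucleoside came from. Now compare the ratio of stop fractions with the ratio of m1A per molecule. A gap larger than measurement error means that the sites are detected unequally.

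Quote the traces as stop fractions, and send out the digests for the methylation comparison.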